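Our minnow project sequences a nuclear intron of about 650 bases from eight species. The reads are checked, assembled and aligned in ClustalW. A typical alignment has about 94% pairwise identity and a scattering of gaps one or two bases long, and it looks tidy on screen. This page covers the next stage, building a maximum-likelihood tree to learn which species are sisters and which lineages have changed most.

1. **Treat gaps as missing data to find sister species.** Modeling indels column by column looks like free information, but ClustalW compresses alignments, turning gaps into mismatches between unrelated bases. The model assumes homologous columns with at most one insertion each, so it invents histories for them. Even at 94% identity, this can erase its whole advantage and leave it a few percent behind. It may still win narrowly if substitutions and gaps are both near 2%.

2. **Decide separately for amounts of change.** The indel model can remain roughly a tenth better on normalized branch score distance, which compares branches after both trees are scaled to a mean branch length of one.

3. **Tabulate gap lengths.** The model counts every gap column as separate evidence. Mostly three-base gaps can nearly cancel its topological gain even in a correct alignment, and a long tail can reverse it. Both harm branch scores.

4. **Simulate intron-like families on known trees, strip the gaps, and realign with our ClustalW settings.** This reproduces our alignment errors. Match identity and gap content to the minnow data after realignment, because compression can hide gaps. Neither statistic certifies an alignment, since both can stay steady while columns go wrong.

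5. **Run both treatments on the true and realigned versions.** For each version, take the proportions of correct topologies and calculate 100 × (indel − missing) / max(indel, missing). Bootstrap over simulated trees for an interval.

6. **Follow the realigned result.** Only that version has been processed as our introns have. A margin of a few percent says little about any one locus.

These defaults rest on small simulated trees, one aligner and one single-residue model. The ranking is unsettled for structural alignments, phylogeny-aware aligners, multi-residue models and joint estimation of alignment and tree.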